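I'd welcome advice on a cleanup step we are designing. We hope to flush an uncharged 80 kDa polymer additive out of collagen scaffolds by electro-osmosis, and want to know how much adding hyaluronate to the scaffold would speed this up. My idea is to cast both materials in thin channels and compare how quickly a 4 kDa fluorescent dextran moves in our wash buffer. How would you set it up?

I would build the comparison around a neutral dextran close to 80 kDa, because a small one may give the wrong ratio for your additive. In dilute crosslinked gelatin, large dextrans move at roughly half the pace of small ones, while in gelatin-polyacrylate they are roughly 50% faster. A small tracer can there miss the ratio by threefold on the low side. Outcomes vary by lab, and collagen with hyaluronate is another system, so you need to check for the effect directly.

1. Screen your 4 kDa dextran and a 70 kDa one for residual charge, then prepare each at 100 µM in wash buffer.
2. Run them in parallel, with three or more channels per material.
3. Determine the field as E = IR/L from current, measured resistance and channel length.
4. Measure front velocities over matching powered and unpowered intervals, and take μ = (v_on − v_off)/E.
5. Calculate a between-material ratio for each dextran, merging them only if they agree within error.

Let the 70 kDa ratio decide whether hyaluronate is worth adding.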